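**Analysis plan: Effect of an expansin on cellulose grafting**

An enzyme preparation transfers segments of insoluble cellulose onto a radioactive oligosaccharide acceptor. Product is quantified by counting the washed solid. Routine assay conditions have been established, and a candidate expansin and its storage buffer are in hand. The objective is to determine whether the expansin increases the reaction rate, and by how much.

**Primary analysis.** Enhancement will be reported as a profile across pH. Testing only where the enzyme is fastest can miss it altogether. With hetero-trans-β-glucanase (HTG), help from the expansin EXLX1 tends to be greatest at 4.5, intermediate at 6–6.8 and negligible at the optimum, 5.5. An expansin's own broad working range is no safeguard.

**Procedure.**

1. Levels will bracket the optimum, retain measurable activity and include physiological pH. For HTG these are 4.5, 5.5, 6.0 and 6.8. Actual values will be read from larger mock reactions that include the storage buffers.
2. Each level will have treated and control triplicates on plain filter paper and on paper pretreated with 6 M NaOH.
3. Preliminary sampling over 24 hours will fix enzyme loading and duration within the linear range at every level.
4. Paper (20 mg) will receive 0.4 µg expansin in 20 µL, or equivalent buffer. A further 10 µL, containing enzyme, 1 kBq acceptor, 0.45 M sodium succinate and 0.1% bovine serum albumin, will begin the 22°C incubation.
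5. Formic acid will end the reaction. Noncovalent label will be stripped with 6 M NaOH (12 hours at 20°C, then one hour at 100°C), with face protection and alkali-resistant containers. Samples will spend a night under running water before drying and counting.
6. Rates will be calculated as (sample counts − inactivated-enzyme counts)/time. Each level will yield a treated/control ratio and a treated − control difference, since small denominators magnify ratios. Levels will not be pooled.

**Secondary checks.** Wherever enhancement is clearest, we will test for a rising response to 0, 0.4 and 0.8 µg, no product from expansin alone, continued stimulation in 16.7 mg/mL albumin, and none with soluble mixed-linkage glucan.

**Scope.** Prior evidence is sparse, so no best pH or fold effect is assumed. Conclusions will apply to these preparations in vitro.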